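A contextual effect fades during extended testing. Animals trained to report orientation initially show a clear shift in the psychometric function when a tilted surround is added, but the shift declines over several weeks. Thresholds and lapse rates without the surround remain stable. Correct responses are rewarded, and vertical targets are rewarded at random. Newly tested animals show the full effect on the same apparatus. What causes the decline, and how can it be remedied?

The likeliest cause is learned compensation driven by the reward rule. The surround shifts perceived orientation, but reward follows physical orientation, so animals earn more by adjusting their criterion for each surround or discounting it. Rewarding ambiguous targets randomly, always or never does not prevent this, because errors at the remaining tilts still fall mostly on one side. Stable baseline performance and a full effect in new animals argue against disengagement or equipment drift.

The remedy is to put the reward boundary at the animal's perceived vertical, so compensation no longer pays. Interleave both surround directions with no-surround trials, and jointly fit a shared decision bias and a perceptual shift for each surround. Update after each trial, using priors from early sessions to steady the estimates. Set each boundary at the perceptual shift alone, so side preferences still cost reward. Keep accurate feedback on easy and no-surround trials, and maintain performance between tests without the surround. This method is not well established, so check that it recovers known biases from simulated learners.

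If a few hundred probes will suffice, simply present tilted surrounds on about 10 to 20% of trials, and reward those near vertical regardless of choice, at the animal's usual rate.

Experienced animals may not recover, since neither rule reverses their learning, and the fit mistakes existing compensation for perception. A new stimulus location or surround angle may restore the effect. Otherwise, use new animals on the new schedule from the outset, and rely on early sessions for the existing group.

Exposure alone could also weaken the effect. To distinguish this, compare physical and perceptual reward boundaries in new animals with equal surround exposure. If both groups decline, keep testing brief and widely spaced.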